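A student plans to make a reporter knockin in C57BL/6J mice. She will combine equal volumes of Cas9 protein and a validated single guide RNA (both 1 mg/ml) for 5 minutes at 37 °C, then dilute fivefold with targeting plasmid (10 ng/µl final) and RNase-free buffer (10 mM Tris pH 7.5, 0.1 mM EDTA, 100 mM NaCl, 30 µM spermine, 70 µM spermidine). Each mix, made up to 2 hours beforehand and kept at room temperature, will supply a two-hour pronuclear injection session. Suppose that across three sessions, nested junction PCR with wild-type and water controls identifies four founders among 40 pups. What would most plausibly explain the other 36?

Four founders among 40 pups is 10%, an ordinary yield for a plasmid-mediated knockin, so the question is whether anything in the preparation adds to the usual losses.

The tenfold overall dilution leaves Cas9 and guide at 100 ng/µl each, roughly 0.6 µM protein and 3 µM RNA. The guide is therefore in fivefold excess, and both are far above the nanomolar or tighter dissociation constant. The oldest mix will have stood for four hours, but loaded Cas9 is stable for many hours at room temperature in clean, near-neutral saline and protects much of its guide. An injection of roughly 1 pl delivers about 400,000 complexes against two to four target copies. Even losing half would leave ample nuclease, so decay is an unlikely explanation.

The polyamines could in principle condense the nucleic acids, but tens of micromolar in about 100 mM NaCl is too little for substantial precipitation. The donor is roughly 2 nM for an 8 kb plasmid, so about a thousand copies should arrive with each injection. Cas9 could cut it in the tube if it retained an intact guide site, which merits a sequence check, but reporter donors normally disrupt that site and nothing here suggests otherwise.

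The real competition comes after cutting. End joining can seal a break within minutes to hours, whereas copying in a cassette requires resection, the appropriate cell-cycle phase and an encounter with the donor. Accurate rejoining permits another cut, but an indel usually destroys the target and ends the opportunity.

Most of the other 36 therefore probably come from zygotes in which Cas9 cut but end joining won over homology-directed repair. Many should carry small insertions or deletions, often mosaically, with a minority unedited or carrying partial or random donor insertions. Junction PCR scores these as negative, whereas sequencing across the cut site should reveal the indels.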